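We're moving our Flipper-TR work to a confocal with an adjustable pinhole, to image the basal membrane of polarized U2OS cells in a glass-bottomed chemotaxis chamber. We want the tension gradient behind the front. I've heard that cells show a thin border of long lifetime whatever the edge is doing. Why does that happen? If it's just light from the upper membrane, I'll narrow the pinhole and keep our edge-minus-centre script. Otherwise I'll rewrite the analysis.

The cause is not known. On glass, the upper membrane reads about a quarter of a nanosecond above the basal membrane, so unbound membrane within the optical slice could produce the border, but that has not been demonstrated. Local lipid packing or tension could also be responsible.

Rewrite the analysis. A narrower pinhole depends on the first explanation being right, whereas measuring past the border isolates the long gradient either way, at worst leaving out some real local signal. Your present script counts the outer 1–2 µm as an effect of protrusion, although it stays high during retraction and after actin arrest.

1. Stain with 1 µM Flipper-TR in serum-free medium for at least 10 minutes. Image at 37 °C with 485 nm excitation at 20 MHz, gathering 10–50 photons per pixel at 600/50 nm.
2. Leave 10 minutes between frames, since the light can stop protrusion. Sort edges into protruding and retracting with a 0.2 µm/min threshold.
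3. For each class, bin pixels by distance from the edge. Calculate Σ(nτ)/Σn per bin, where n is a pixel's photon count and τ its mean arrival time.
4. Compare the curves. In polarized U2OS cells, expect a linear fall over more than 10 µm from the front, and a return to baseline within a few micrometres of the rear.
5. If neither curve has a raised border, retain the edge pixels. If both keep falling, try an arrested reference, using 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide for 30 minutes, and compare its profile with theirs.
6. If both have the border and only the front keeps falling, fit a line beyond it. Start with a trial window from 2–3 to 10–12 µm inward, adapt it to your curves, and report that slope in place of edge minus centre.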